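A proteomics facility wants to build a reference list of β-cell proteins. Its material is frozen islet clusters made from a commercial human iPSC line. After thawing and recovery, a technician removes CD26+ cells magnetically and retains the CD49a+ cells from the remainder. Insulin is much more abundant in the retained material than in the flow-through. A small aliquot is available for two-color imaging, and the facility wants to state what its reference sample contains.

**1. Which two antibodies should the technician choose, and why?**

The technician should choose insulin (or C-peptide) and somatostatin. δ cells can accompany β cells through this separation, so even an insulin-rich lysate may contain their proteins. Using glucagon, NKX6.1 or SLC18A1 as the partner would leave them unnamed. Not every laboratory sees this carryover, which is why the facility must test its own material.

**2. How do the images become a statement of composition?**

Seed the cells thinly so that neighbors do not look double-positive, add DAPI, and classify several hundred. Insulin alone indicates presumptive β cells, somatostatin alone indicates δ cells, both indicate polyhormonal cells, and neither indicates other cells. Divide each tally by all n nuclei to obtain p, with a 95% margin of 1.96 × √(p(1−p)/n).

**3. What changes if δ cells prove common?**

The reference should be labeled as β-enriched with δ cells. Before crediting an important protein to β cells, co-stain it with each hormone. Negligible signal in somatostatin-positive cells argues against a δ source.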